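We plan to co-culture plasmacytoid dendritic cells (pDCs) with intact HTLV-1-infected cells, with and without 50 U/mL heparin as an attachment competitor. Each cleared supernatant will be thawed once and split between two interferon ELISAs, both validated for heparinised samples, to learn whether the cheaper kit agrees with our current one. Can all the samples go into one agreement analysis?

Freeze-thaw losses needn't concern you, since both kits receive the same thawed material. More striking is the use of a many-site competitor against virus held in a surface matrix. Buried particles probably escape competition, while the chains may tie cells together. With intact HTLV-1-infected cells, heparin can raise pDC contacts and interferon without detectably altering transmission, so your treated samples may well be the high ones.

That would mislead someone who relied on those wells being inhibited. Your comparison, however, is between two readings of one liquid. Whatever happened in culture, both kits face the same concentration.

So include both sets. Dilute samples into range as usual, plot the difference between paired log readings against their mean, and calculate bias and limits of agreement, allowing for repeated samples from each donor. Heparin's effect on the cells calls for no extra control.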